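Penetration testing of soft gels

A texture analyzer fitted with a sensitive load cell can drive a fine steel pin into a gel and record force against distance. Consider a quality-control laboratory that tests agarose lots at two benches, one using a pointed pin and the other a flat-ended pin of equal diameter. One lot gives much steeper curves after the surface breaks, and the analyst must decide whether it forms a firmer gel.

Once the surface breaks, the curve depends on how the gel fractures and how it grips the pin. A slender point tends to extend a straight split at roughly steady force. A flat face can create conical fractures while pressing gel ahead of it. For microprobes, this difference can change the gradient by well over an order of magnitude in identical gel. Steepness alone therefore cannot rank the lots.

Begin by running both pins in a single lot. Film them with DiI, dissolved at 2 mg/mL in ethanol, which marks fractures within seconds. Note each fracture's shape and whether the tip falls behind the crosshead's travel, as it does with cones. Next, measure the return stroke, where an appreciable force signals friction or sticking. If you try a lubricant, which may reduce force severalfold, film again because fracture may also change. Finally, compare lots using one pin and one speed, among runs with matching fractures and similar drag.

Applying this behavior to larger pins is an extrapolation, and reports vary even for small probes. Confirm it on the instrument in use.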